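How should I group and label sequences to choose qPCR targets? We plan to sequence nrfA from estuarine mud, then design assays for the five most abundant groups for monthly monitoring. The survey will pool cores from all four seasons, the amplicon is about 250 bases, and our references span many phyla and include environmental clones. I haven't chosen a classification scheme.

Best answer: Seasonal bias would be most people's concern, but your pooled cores cover the year. The harder issue is that you need groups of similar sequences, while conventional labels describe organisms. When gene and host histories diverge, one name can hold dissimilar sequences, and similar ones probably divide a classifier's support among several names.

Since nrfA behaves this way, your largest group could be "unclassified Bacteria", a mixture unsuited to any specific primer pair. A named taxon might also conceal several clades.

Build the clades into the labels. Place each reference copy on a protein tree with known clade members, keeping clones that fall within clades and padding their missing ranks. Prefix every rank, from `CladeX_Bacteria` through `CladeX_Genus`. Form OTUs with OptiClust at 97%, as greedy clustering can bury distinct sequences under one representative. Classify, rank the groups by clade and deepest supported taxon, and confirm your five targets on the tree before designing primers.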